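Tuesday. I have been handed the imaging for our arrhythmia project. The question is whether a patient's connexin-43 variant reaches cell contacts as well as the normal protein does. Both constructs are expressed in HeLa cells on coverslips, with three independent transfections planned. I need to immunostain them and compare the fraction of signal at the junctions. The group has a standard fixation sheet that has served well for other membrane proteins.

I see that the sheet calls for 3% glyoxal with 0.8% acetic acid and 20% ethanol. Do I need to change that for connexin-43? I would if I were fixing hearts overnight, because acid can wipe out much of the junctional contrast in that tissue. But my samples are cultured cells, for which acidified glyoxal is effective. A cardiac protein does not turn a HeLa monolayer into myocardium, so I will follow the sheet.

For 10 mL, I need 0.75 mL of 40% glyoxal, 2 mL of ethanol and 0.08 mL of glacial acetic acid, brought to volume with water and adjusted to pH 4 to 5. I will fix for 30 minutes on ice and 30 at room temperature, quench with ammonium chloride, then permeabilize, block and stain. Untransfected cells and a coverslip without primary antibody will show me the background.

I will image both constructs at the same settings, divide junctional by total signal after subtracting background, and treat each transfection as one replicate.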